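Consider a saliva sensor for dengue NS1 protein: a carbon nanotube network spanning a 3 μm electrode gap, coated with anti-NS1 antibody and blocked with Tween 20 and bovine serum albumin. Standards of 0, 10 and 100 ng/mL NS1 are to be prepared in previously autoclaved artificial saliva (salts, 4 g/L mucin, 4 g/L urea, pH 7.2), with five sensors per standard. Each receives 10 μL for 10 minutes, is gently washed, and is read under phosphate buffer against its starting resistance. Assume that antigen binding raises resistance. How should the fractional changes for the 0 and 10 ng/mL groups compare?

Let's follow everything that touches the nanotubes. Salts shift their conductance, but washing and reading in phosphate buffer should largely reverse that. Urea, at about 67 mM, is far too dilute to unfold the antibody. Autoclaving converts some to ammonia and cyanate, so we should confirm the pH afterwards, although NS1 itself escapes the heat.

Mucin is harder to dismiss. At 4 g/L against 10 ng/mL, it outweighs NS1 400,000-fold. It is a large, charged, adhesive glycoprotein whose hydrophobic regions bind nanotubes. Autoclaved and unclarified, it is also likely to contain aggregates comparable to our 3 μm gap. Tween and albumin reduce adsorption at bare sites, but cannot reliably stop mucus settling over them, and a gentle wash is poor at removing it.

How much would matter? Our drop holds 40 μg of mucin and just 0.1 ng of NS1. Retaining only 0.01% of the mucin leaves forty times the entire antigen mass. That deposit can alter nanotube charge and junction contacts while covering antibodies. Normalising to starting resistance does not remove it, and subtracting the zero group removes only its average effect.

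We should therefore expect both groups to shift, probably upwards, with scattered, overlapping fractional changes, so that 10 ng/mL is unlikely to separate clearly from zero. We should centrifuge or dilute the saliva, check that spiked NS1 survives this treatment, and establish a stable baseline with blank saliva before comparing the standards.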